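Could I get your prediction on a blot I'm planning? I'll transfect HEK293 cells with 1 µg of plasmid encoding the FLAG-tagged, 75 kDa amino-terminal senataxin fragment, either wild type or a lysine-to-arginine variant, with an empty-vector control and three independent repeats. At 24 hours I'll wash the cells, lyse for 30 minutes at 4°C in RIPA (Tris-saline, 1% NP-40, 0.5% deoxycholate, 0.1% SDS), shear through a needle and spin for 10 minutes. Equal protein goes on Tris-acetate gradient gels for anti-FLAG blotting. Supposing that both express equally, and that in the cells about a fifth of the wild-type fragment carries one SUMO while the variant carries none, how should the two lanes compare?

If the modification survived extraction, the wild type would show a main band at 75 kDa and a weaker one at roughly 90 to 95 kDa, in about a four-to-one ratio, while the variant would show only the main band. Your gel would resolve that easily, so the question is whether the conjugate reaches it.

As written, your buffer contains nothing to stop the SUMO proteases. These SENP enzymes are cysteine proteases that gain free access to conjugates on lysis and work quickly even in the cold. The 0.1% SDS in RIPA, mixed with other detergents, does not reliably inactivate them, and an ordinary protease inhibitor cocktail would not do so either. They have at least 40 minutes to act. Losing about 80 to 90% of the conjugate would leave only 2 to 4% of the fragment in the upper band, and losses of that order or greater are likely without an inhibitor. The cleaved fragment keeps its FLAG tag and simply rejoins the 75 kDa band.

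Some modified protein could also be lost in the pellet if it is tightly bound to chromatin. RIPA and shearing should limit that, so I consider it secondary.

I expect the two lanes to look essentially the same, each with a 75 kDa band of similar intensity, and at most a faint upper band in the wild type on long exposure. That would not show that the fragment is unmodified or that the lysine is irrelevant. To see the real difference, add fresh N-ethylmaleimide at about 20 mM to the wash and lysis buffers, or lyse directly in 1 to 2% SDS and heat immediately, ideally with N-ethylmaleimide present. The wild-type-specific upper band should then appear, and a denaturing FLAG pull-down blotted for SUMO can confirm its identity.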